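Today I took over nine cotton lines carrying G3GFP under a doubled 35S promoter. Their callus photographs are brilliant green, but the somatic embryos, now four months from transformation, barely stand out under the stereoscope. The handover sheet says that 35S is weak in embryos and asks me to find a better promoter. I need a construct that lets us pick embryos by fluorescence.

Swapping promoters straight away would probably replace the wrong part. Doubled 35S can drive strong fluorescence in four-month cotton somatic embryos. G3GFP pales at that stage while sfGFP and Clover stay bright, although all three look alike in callus.

I will keep the vector and promoter, substitute sfGFP, and regenerate several independent lines of both versions together. Using fixed settings, I will subtract empty-vector background and calculate G3GFP brightness over sfGFP brightness in callus and stage-matched embryos. A ratio that falls across lines implicates the variant. If both fade, I will investigate the promoter or tissue.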